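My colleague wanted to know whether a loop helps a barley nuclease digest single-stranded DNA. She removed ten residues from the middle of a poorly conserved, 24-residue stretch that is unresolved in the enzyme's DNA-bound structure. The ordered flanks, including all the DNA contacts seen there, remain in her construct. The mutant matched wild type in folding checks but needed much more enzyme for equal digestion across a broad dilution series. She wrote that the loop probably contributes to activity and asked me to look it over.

Her conclusion is sound. When I review a loop deletion, I look at where its ends fall. If a cut reaches into an ordered hinge, as can happen with boundaries copied from a homolog, the loss of one substrate contact can be mistaken for a need for the whole loop. Her cut lies well within the disordered, variable interior and leaves the flanking contacts in place. That explanation therefore does not apply, and a boundary add-back would have no missing contact to restore.

The rest of the work supports the ordinary reading. The folding checks argue against a generally damaged protein, and the dilution series measures the defect more reliably than one enzyme concentration would.

She should report the deletion's endpoints and the ratio of mutant to wild-type enzyme needed for equal digestion, and keep her statement that the loop probably contributes in this assay. No further constructs are needed for that claim. If she later wants to know how it contributes, binding and kinetic measurements would be a reasonable next step.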